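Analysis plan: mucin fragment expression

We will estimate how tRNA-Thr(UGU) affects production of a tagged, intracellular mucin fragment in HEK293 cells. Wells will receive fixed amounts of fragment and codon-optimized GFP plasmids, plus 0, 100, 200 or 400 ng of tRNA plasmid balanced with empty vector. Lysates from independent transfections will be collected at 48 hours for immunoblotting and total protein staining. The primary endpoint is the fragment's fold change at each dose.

Both bands arise from translation using the tRNA pool we are changing. Extra tRNA-Thr(UGU) can raise optimized GFP in these cells despite its near absence of matching codons, so dividing by GFP would understate the fragment's response.

We will calculate [T(d)/L(d)] / [T(0)/L(0)], where T is fragment signal, L is total protein and d is dose, and average across transfections. GFP will be analyzed identically as a secondary endpoint. Because prior evidence is narrow, we will also measure its response in a titration without the fragment.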